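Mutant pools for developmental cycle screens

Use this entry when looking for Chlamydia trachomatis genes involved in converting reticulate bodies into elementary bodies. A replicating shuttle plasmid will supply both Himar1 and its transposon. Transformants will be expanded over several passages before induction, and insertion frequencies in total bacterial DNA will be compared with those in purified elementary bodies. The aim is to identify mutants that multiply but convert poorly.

1. Use the E137K transposase, and verify that residue 131 is glutamine. This choice matters most. E137K transformants expand and yield insertions, whereas those carrying the more active C9 are lost within roughly four to six passages in one strain, and possibly others.
2. Express it from the tet promoter with riboswitch A. This combination works, although E137K might not need the riboswitch. The same controls do not save C9.
3. Carry a few independent lines and a healthy empty-vector control through the full schedule uninduced, counting inclusions at each passage. Early growth can conceal later decline.
4. Maintain selection for the backbone, because transposon resistance does not demonstrate plasmid retention.
5. Induce a sample at 24 hours post-infection with 10 ng/ml anhydrotetracycline and 2 mM theophylline. Compare its distinct chromosomal insertions with an uninduced sample's to confirm that induction adds diversity.
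6. If only the control thrives, repeat with a weaker enzyme, such as wild type, which reportedly tolerates passage. When growth matches and induction adds insertions, produce the developmental screening pool.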